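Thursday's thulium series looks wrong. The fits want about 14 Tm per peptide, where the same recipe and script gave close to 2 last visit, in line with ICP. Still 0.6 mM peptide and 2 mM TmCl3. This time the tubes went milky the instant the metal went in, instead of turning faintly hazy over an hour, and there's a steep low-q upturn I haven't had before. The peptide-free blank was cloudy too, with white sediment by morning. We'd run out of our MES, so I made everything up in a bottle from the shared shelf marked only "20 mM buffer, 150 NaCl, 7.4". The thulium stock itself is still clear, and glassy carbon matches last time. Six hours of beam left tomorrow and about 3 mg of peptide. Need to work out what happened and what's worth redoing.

The shared buffer was almost certainly phosphate, and you precipitated thulium phosphate. The cloudy blank shows that peptide isn't needed to make the solid, and dense thulium-rich particles explain both the upturn and the inflated fit. Your recipe only supplies 3.3 Tm per peptide, so 14 cannot be the overall binding ratio. Hydroxide or carbonate at pH 7.4 is the runner-up, and fresh MES at your old pH fixes either.

Before spending any peptide, I'd do the following today.

- Test the suspect buffer with a molybdate phosphate reagent, or ask its owner. Failing that, add dilute acetic acid to the blank's sediment until it reaches about pH 4. Hydroxide and carbonate should dissolve, while phosphate persists.
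- Borrow MES from the beamline lab or another group and match last visit's pH and salt. Fresh PIPES near pH 6.5 is a reasonable fallback, though binding may shift.
- Confirm that 2 mM TmCl3 stays clear in the new buffer for an hour.
- Check whether your remaining peptide is dry. If it is dissolved in the suspect buffer, desalt it using a method suited to its size and remeasure the concentration.

For a 2 kDa peptide, 3 mg makes 2.5 mL at 0.6 mM, so scale that to yours. Make the standard recipe in duplicate, about 100 µL each if the cell allows, and give it the usual hour to turn hazy.

Spend the first hour of beam on the edge scan, glassy carbon, buffer and thulium blank, and the next two on the duplicates at your previous energies. Fit the first immediately. If it returns to about 2, use two hours for the most useful points in the series and keep one spare. If it stays high with a clean blank, check the script's concentration and energy inputs by rerunning last visit's data. Save aliquots for ICP.

I wouldn't try rescuing Thursday's curves by subtracting the cloudy blank, because precipitation also changed how much thulium the peptide could bind.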